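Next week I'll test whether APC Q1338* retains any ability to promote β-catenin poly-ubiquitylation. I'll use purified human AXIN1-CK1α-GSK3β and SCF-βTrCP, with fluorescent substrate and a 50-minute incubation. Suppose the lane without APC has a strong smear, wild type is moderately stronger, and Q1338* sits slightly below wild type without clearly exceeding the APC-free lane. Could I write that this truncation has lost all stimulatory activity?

I couldn't, because a partly active truncation gives exactly that pattern when the kinases are fully active. They probably modify so much substrate unaided that APC has little room to help. A reproducible drop below wild type would establish a defect, but I want to know whether anything remains.

I need to inhibit GSK3 partially, which costs the APC-free reaction more than the APC-containing one. First I'll titrate CHIR-99021, including vehicle, with wild type and no APC. Then every comparison tube gets the best dose. With 150 nM AXIN1-kinase complex and 5 mM ATP, that means 5 µM and a 30-minute stop at 25°C. Different ATP or kinase levels would require retitration.

I'll score each lane as poly-ubiquitylated divided by total β-catenin, and leave out the AXIN1-kinase complex for my negative control. Wild type should stimulate about sixfold and Q1338* about half as much, though those magnitudes could be particular to the drug. I'll base my statement about residual activity on that inhibited comparison.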